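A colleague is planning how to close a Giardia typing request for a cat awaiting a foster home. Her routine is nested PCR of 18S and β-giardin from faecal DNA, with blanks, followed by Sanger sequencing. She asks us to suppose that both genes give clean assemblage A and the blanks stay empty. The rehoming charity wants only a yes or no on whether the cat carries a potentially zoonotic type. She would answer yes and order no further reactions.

Her plan is sound. Stopping after two genes causes trouble when they both show feline assemblage F and someone concludes that the cat has nothing that could infect a person. Such a sample can still give B at glutamate dehydrogenase (GDH), which is why a search for zoonotic carriage normally includes that third gene.

In the case she describes, however, both sequences are A. The search has already found a potentially zoonotic assemblage, and her answer makes no claim that anything is missing. If GDH gave A, the answer would be yes. If it gave B or F, or failed altogether, the A sequences would stand and the answer would still be yes.

She can follow her ordinary procedure.

1. She should match the sample identifiers to the request and record the negative blanks, since nested PCR is vulnerable to carryover.

2. She should inspect both chromatograms and trim the low-quality ends.

3. She should align each read with reference sequences and document the positions supporting A. For a cat, that includes the 5′ positions of 18S that separate it from F.

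4. She should record that 18S and β-giardin each gave sequence and that GDH was not attempted.

5. She should word the finding as a detection. It shows that the cat carries a type with the potential to infect people, without showing that anyone has been infected or that A is the only assemblage there.

Two genes in agreement are adequate evidence that an assemblage is present, and that settles everything the charity has asked. She should skip further PCR and send the report as "Yes, potentially zoonotic Giardia assemblage A detected at two loci."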